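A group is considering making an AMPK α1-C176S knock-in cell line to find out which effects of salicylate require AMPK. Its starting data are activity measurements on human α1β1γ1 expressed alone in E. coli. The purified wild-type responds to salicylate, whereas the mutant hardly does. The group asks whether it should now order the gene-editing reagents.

**1. Do these data establish that the mutant is inherently insensitive to salicylate?**

They do not. Bacterial wild-type arrives with roughly half its β1-Ser108 autophosphorylated, which stabilises the drug pocket. C176S is expected to arrive with none while remaining functional. In mammalian cells, upstream kinases phosphorylate Thr172 and permit Ser108 autophosphorylation, so the apparent resistance would probably disappear.

**2. What should be done before ordering?**

Blot both preparations for pSer108, pThr172 and total α1 and β1, since this behaviour is not widely established. Treat both with CaMKK2 and MgATP until the two sites plateau, ideally verifying occupancy by mass spectrometry. Then retest with 10 mM salicylate. If the mutant responds, the rationale for the cell line is gone.

**3. What is the purified mutant still good for?**

It supplies activatable AMPK with unphosphorylated Ser108, with no phosphatase required. Try ULK1 and MgATP for 30 minutes, confirm pSer108 without pThr172, and compare salicylate activation against controls lacking ULK1 or carrying S108A.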